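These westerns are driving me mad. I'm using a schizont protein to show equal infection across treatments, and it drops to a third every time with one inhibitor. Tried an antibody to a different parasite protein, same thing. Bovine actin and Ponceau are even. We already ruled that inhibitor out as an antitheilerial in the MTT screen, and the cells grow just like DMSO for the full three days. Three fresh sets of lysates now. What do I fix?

Probably nothing in the western. Two parasite proteins falling in three sets of lysates, with even host loading, suggest that the inhibitor really reduces the amount of parasite per cell. Your MTT didn't rule that out, because it reports host metabolism, and a diminished schizont may sustain growth for three days.

Look directly at cells treated with DMSO, inhibitor and buparvaquone at 24, 48 and 72 h. Stain cytospins with a schizont antibody and DAPI, or Giemsa, and score percent infected, schizont size and nuclei per schizont in about 200 cells, blinded. Alongside, run qPCR for a single-copy parasite gene against a bovine one.

Fewer nuclei and less parasite DNA would mean a lower parasite load. If both are unchanged, suspect reduced parasite protein expression or faster turnover, and check the two transcripts by RT-qPCR. If the antibody staining looks normal too, lyse directly in hot SDS buffer to exclude poor extraction.

Meanwhile, normalise to actin or Ponceau and report the parasite protein as a result, bearing in mind that this inhibitor's other effects could be secondary to it. I'd also passage the cells in fresh inhibitor for 7 to 10 days, with a washout arm, to see whether growth eventually fails. You may have a slow-acting antitheilerial that the screen missed.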